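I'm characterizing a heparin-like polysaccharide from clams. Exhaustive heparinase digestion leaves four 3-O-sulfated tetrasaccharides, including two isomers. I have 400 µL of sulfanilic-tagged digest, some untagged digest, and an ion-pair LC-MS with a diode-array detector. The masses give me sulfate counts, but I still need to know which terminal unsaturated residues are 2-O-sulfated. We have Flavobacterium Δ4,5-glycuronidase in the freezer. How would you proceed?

Order Δ4,5 2-O-sulfatase and make it your deciding test. Your glycuronidase frequently leaves 3-O-sulfated tetrasaccharides intact even when the terminal 2-position is free, so only successful cleavage would be informative.

Dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of sulfatase as the only enzyme and leave it for 24 hours at room temperature. Run an untreated portion too, plus a known 2-O-sulfated tetrasaccharide if available.

Overlay the 265 nm traces. A positive peak is depleted in favor of a product 79.96 Da lighter, after correction for ion-pairing adducts. Insist on changed retention, since sulfate can also fall off in the source. Products may land on existing peaks, so pair each isomer's loss with a matching gain. Unchanged peaks probably have a free 2-OH.

Next, record spectra of the untagged compounds and both kinds of reference under identical conditions. The maximum near 232 nm lies about 2 nm lower with terminal 2-O-sulfation. Keep conflicting results tentative, and confirm any important new clam structure by NMR.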